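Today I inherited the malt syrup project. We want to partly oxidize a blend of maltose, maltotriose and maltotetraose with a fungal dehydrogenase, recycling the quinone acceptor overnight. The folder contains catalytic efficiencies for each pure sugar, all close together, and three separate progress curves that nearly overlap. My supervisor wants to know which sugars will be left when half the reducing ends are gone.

I am tempted to answer half of each, but nothing in this folder shows the sugars competing. Longer chains can pull ahead in a blend even when their separate curves match. Evidence for that is slim, so I cannot assume it for this enzyme either. I will run the blend in triplicate under our overnight conditions and quantify each sugar and acid at several partial conversions. After checking that each pair's total holds steady, I will calculate selectivity from the converted fractions as ln(1 − fA)/ln(1 − fB) and report the measured halfway composition.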